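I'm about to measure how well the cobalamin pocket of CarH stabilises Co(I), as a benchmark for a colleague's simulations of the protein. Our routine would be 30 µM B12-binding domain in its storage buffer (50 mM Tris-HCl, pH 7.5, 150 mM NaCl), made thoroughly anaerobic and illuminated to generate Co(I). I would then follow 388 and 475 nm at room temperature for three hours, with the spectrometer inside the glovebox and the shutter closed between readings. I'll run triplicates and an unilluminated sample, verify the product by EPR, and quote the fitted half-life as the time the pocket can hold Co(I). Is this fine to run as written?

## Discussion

What could end Co(I) in this cuvette? Oxygen comes first, but the spectrometer is inside the glovebox, so that risk seems small. Could the probe beam drive the change? The closed shutter largely removes that worry. Are the readouts suitable? Yes, 388 nm follows Co(I) and 475 nm follows Co(II). Co(I) is EPR silent, but EPR can confirm the Co(II) it becomes.

So what takes the electron once oxygen is gone? Co(I) is a strong enough reductant to reduce protons at this pH, and trace oxidants in the reagents can also consume it. That makes me look at the solution. A storage buffer is chosen to keep protein folded, and for ordinary cobalamin spectra I can treat it as a spectator. Can I here? At pH 7.5, about four fifths of Tris is protonated. That is roughly 40 mM of a potential proton donor, over a thousand times the protein concentration.

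Would the pocket keep it out? I can't count on that. Illumination rearranges CarH and breaks up its tetramer, and Co(I) normally gives up its axial ligand. Brief openings might admit enough solvent and buffer to set a rate measured in hours.

Would the controls reveal this? No. Triplicates share the buffer, the dark sample contains no Co(I), and EPR would show Co(II) whichever partner took the electron. A clean exponential would not help either, since a reactant in large excess gives exactly that.

My verdict is that the measurement is sound, but I would not yet assign its half-life to the pocket. I think buffer dependence is a real risk, though I can't predict its size. Repeat the decay in 10 mM Tris and in phosphate, with pH and ionic strength matched. If the rates agree, quote the half-life with its conditions. If they differ, give your colleague the slowest decay as a lower bound on how long the pocket can hold Co(I).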